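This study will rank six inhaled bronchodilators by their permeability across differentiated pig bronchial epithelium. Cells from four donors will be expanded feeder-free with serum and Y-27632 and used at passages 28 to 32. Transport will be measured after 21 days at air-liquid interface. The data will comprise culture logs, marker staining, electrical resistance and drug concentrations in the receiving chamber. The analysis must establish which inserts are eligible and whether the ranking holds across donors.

Eligibility will depend first on oxygen during expansion. Cells taken this far in ambient oxygen nearly always detach before day 21, so transport would largely reflect bare membrane. Accepting cultures on growth, p63 or initial confluence would miss this, and low oxygen during differentiation does not prevent it.

1. Logs must show expansion from isolation at 2% O₂, 5% CO₂ and balance nitrogen, humidified at 37 °C. Flasks will be coated with collagen I, and the medium will be 3:1 DMEM:F12 with 10% serum, standard cFAD supplements and 10 µM Y-27632. Reserve vials will be frozen at intervals.
2. Inserts will receive 200,000 cells/cm² and two to four days to become confluent. They will then differentiate at ambient oxygen, fed only from below, with Y-27632 maintained to limit gaps.
3. Each donor will be qualified at the study passage in a pilot lasting at least three weeks, with and without inhibitor. Cilia and mucins will be stained separately. This check is required because the oxygen regimen rests on few replicates from one laboratory and has not been optimized.
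4. Resistance will be recorded twice weekly as (sample ohms − blank ohms) × membrane area. Inserts that detach or drop to baseline will be excluded, with particular attention around day 14. Our chosen threshold on the assay day is 1,000 Ω·cm², and exclusions will be reported by donor.
5. Apparent permeability will be calculated as (dQ/dt)/(A × C₀), where dQ/dt is the linear rate of drug arrival, A is membrane area and C₀ is the starting apical concentration. Inserts will be averaged within each pig before rankings are compared.
6. The report will state passage, inhibitor exposure and oxygen in both phases. It will note that late-passage epithelium is less differentiated than early-passage epithelium, and that oxygen history can itself shift readouts.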